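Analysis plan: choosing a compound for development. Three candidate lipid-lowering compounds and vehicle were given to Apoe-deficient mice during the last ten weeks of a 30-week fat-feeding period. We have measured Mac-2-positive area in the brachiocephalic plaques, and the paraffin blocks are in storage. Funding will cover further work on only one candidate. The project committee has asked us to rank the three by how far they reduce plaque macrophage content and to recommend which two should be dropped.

Base the ranking on CD68 staining of fresh sections, and drop no candidate until it is complete. Mac-2 detects galectin-3, which only some plaque macrophages carry. That share is low in advanced lesions and can rise with statins or cholesterol withdrawal. A compound that removes macrophages while making the remainder more often positive could therefore finish last on Mac-2 despite being the best. Whether these candidates behave that way has to be measured.

Stain three to five sections per mouse for CD68, galectin-3 and nuclei, and count across whole plaques. Compare each compound with vehicle on CD68 content. In a separate column, give the committee f, the number of double-positive cells divided by all CD68-positive cells, calculated per mouse. This describes phenotype, and differences in f may explain any disagreement between the two rankings.

Before confirming the winner, examine overlap with smooth muscle actin, because smooth muscle cells can acquire CD68. Any claim that it stabilises plaques will also require collagen, smooth muscle and necrotic core measurements.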